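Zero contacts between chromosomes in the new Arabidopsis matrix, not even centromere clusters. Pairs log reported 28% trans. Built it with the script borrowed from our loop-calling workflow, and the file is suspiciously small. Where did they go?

Most likely the borrowed script discarded them. Loop calling only needs cis contacts, so these workflows often drop trans pairs to save time and space, which would also explain the small file. With 28% trans in the log, they should still be in your original pairs file, and you shouldn't need to remap.

Search the script for a test that the two chromosomes match, such as chrom1 == chrom2 in pairtools select or $2 == $4 in awk. Also look for a maximum distance filter or a loop that builds each chromosome separately. If it uses Juicer Tools pre, the -d flag keeps only intrachromosomal maps, and -c restricts the output to one chromosome.

The quickest check is to read raw counts for one chromosome pair. For a cool file, run cooler dump --join -r Chr1 -r2 Chr2 matrix.cool | head, using your own chromosome names. For a hic file, use straw with normalisation set to NONE. If counts appear, the loss is in normalisation or display, so rebalance genome-wide and plot on a log scale. If none appear, run pairtools stats on the exact file fed to the matrix builder. Trans pairs there implicate the builder, while none means an earlier filter or the wrong input file.

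To rebuild, start from the deduplicated pairs and run cooler cload pairs -c1 2 -p1 3 -c2 4 -p2 5 chrom.sizes:1000 sample.pairs.gz sample.cool, followed by cooler zoomify --balance -r 1000,5000,10000,25000,100000 sample.cool. Make sure chrom.sizes lists all five nuclear chromosomes with names matching the pairs. If only filtered pairs survive, regenerate them from the BAM or FASTQ files.

At 100 kb you should see the pericentromeres contacting each other, although the centromere cores may stay blank because their repeats map poorly. The matrix total should match the number of retained nuclear pairs. Your trans fraction may come out below 28% if the log included chloroplast and mitochondrial reads.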